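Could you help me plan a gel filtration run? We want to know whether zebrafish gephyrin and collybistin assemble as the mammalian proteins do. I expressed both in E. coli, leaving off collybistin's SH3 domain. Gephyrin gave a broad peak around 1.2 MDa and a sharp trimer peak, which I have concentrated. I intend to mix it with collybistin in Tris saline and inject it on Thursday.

A quick run could wrongly suggest that the fish proteins cannot assemble. Even mammalian trimers form no column-stable complex with SH3-lacking collybistin in plain buffer, probably because their E domains dimerize poorly.

Recover your 1.2 MDa fractions too. Combine each gephyrin pool with collybistin, with and without Folch I brain lipids dissolved in 1% dodecyl maltoside, using about 17 µM of each protein and lipid. After 30 minutes on ice, spin and run Superose 6, including 0.01% detergent for lipid samples. Higher oligomers plus lipid should give the largest void peak. Fish proteins may differ, so run all four mixtures and matching single-protein controls.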